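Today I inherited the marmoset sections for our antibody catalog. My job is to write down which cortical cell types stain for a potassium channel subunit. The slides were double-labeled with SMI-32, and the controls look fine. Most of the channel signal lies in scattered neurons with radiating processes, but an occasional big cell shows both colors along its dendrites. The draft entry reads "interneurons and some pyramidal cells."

The last part of that entry depends entirely on SMI-32. In macaques, it also stains the dendrites of some large multipolar neurons, probably interneurons. If this channel is restricted to interneurons, such cells could supply all my overlap. Bigness hardly helps, since SMI-32 staining rises with size, and controls cannot flag labeling that is real. The macaque evidence is only qualitative, so I need to see what holds in marmoset.

First I will follow each shared dendrite to its soma in confocal stacks. I want a pyramidal body with one dominant dendrite aimed at the pia. Several similar dendrites mean multipolar, and loose fragments stay unclassified.

Then I will pair the channel with neurogranin in the same area, keeping its antibody and protocol unchanged so that fainter staining cannot hide overlap.

Pyramidal shape plus neurogranin overlap would justify the draft. Multipolar shape without overlap becomes "multipolar neurons, probably interneurons," and disagreement stays unresolved. For now I am entering "large SMI-32-positive neurons of undetermined type," since even "putatively pyramidal" would claim too much.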